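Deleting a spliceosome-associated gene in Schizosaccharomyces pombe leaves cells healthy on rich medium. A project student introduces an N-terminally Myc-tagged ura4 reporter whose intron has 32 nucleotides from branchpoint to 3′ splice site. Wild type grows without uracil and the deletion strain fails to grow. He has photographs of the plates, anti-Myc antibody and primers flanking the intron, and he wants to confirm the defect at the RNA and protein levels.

Question 1. What might happen if he simply harvests these transformants?

Both strains may show mostly unspliced RNA and almost no full-length protein. Colonies need less product than gels and blots do, so the strains can straddle the growth threshold while both fall below detection.

Question 2. How should he choose a construct for confirmation?

Unless wild type already gives a clear signal, he should build a series, starting with 12, 16, 21 and 32 nucleotides and creating no nearer acceptor. He should test each in both strains by growth, RT–PCR and immunoblot. The weak construct serves for plates. For gels and blots, he needs an intermediate one with plentiful wild-type product and clearly less in the mutant, even though both may grow. The best distance depends on the intron.

Question 3. How should he interpret two lanes without full-length protein?

If the efficient construct gives a band, detection works. If truncated Myc-tagged protein appears, the reporter is expressed. He should then move to a stronger reporter before doubting the plates or declaring the strains equal.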